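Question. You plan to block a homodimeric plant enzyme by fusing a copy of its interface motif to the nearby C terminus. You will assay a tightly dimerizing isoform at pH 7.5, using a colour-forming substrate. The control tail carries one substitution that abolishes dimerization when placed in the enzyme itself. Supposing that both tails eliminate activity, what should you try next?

Model answer. The control assumes that a small disabling change leaves no function at all. Such changes often leave a little, which can be plenty in favourable circumstances. The supposedly dead K78I mutant of the kinase LKB1 restores gene expression in cells lacking the enzyme, probably because that task needs only a trace of activity.

Here the substitution damages both partners in a dimer, but the mutant tail meets an intact site and is held right beside it. It may therefore still bind, making a specific block look like damage from fusion. Tight dimerization is no assurance, since whatever strengthens the hold on a partner may strengthen the hold on its mimic.

A point-mutant tail can fully inhibit the protease caspase-9, so suspect the same here and try a scrambled tail. Keep the composition and linker, but move the key contact residues out of register. Assay unfused, native-tail and scrambled-tail proteins at equal concentrations, using this isoform and buffer. Accept the block as specific if the native tail inhibits and the scramble matches the unfused enzyme. If the scramble also inhibits, test a second scramble and the linker alone.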